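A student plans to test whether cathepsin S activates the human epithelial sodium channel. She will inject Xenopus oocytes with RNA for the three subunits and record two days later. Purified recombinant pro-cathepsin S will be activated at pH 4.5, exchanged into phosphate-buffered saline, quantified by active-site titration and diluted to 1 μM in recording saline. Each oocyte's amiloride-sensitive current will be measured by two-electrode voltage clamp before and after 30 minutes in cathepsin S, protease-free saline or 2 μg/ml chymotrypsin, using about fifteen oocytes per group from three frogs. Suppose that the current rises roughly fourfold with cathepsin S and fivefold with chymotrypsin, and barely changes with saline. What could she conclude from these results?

Let's follow what each comparison gives us. Amiloride-sensitive current isolates the sodium channel, and measuring each oocyte before and after treatment handles differences in expression. Saline shows that time and handling do little, while chymotrypsin shows that there is a large pool of channels available for proteolytic activation.

Could something else in the enzyme preparation be responsible? The channel is sensitive to serine proteases, and active-site titration tells us how much cathepsin S is active without excluding other enzymes. At 1 μM we have roughly 25 μg/ml cathepsin S, so a contaminant matching the chymotrypsin dose would be about 8% of that mass. A more potent, trypsin-like enzyme could act at a lower level, but it would still have to copurify in active form and give nearly full activation. We are using purified recombinant protein activated by acid, with no activating protease added, so there is no obvious source. That makes contamination an unlikely explanation.

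We might also wonder about pH, since many cathepsins fail outside acidic conditions, and acid carryover could affect the channel. But cathepsin S is unusual in remaining active at neutral pH, and the buffer exchange removes the activation buffer. Neither concern accounts for a fourfold rise.

So she can reasonably conclude that extracellular cathepsin S activates the human epithelial sodium channel in oocytes, to a level approaching that reached with chymotrypsin. The likeliest mechanism is cleavage of the channel, probably its γ subunit, increasing open probability. Blocking the effect with E-64 would be a simple confirmation that cysteine protease activity is responsible, and blotting surface channels would test for cleavage. The currents alone do not identify a cleavage site or show that this happens at native enzyme concentrations in tissue.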